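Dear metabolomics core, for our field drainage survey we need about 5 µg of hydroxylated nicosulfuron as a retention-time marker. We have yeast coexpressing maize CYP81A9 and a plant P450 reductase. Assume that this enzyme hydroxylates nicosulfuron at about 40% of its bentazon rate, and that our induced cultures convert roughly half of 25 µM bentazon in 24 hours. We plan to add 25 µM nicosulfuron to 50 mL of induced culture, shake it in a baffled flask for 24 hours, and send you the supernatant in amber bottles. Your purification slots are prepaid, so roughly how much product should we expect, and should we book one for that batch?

Fifty millilitres at 25 µM holds 1.25 µmol of nicosulfuron. Scaling from bentazon gives 20 to 24% conversion, or roughly 110 to 130 µg of a product near 426 g/mol. Only about 1% conversion is needed, which looks comfortable. But I am applying an enzyme's rate ratio to intact cells, and that assumes both compounds reach the enzyme equally well.

The bentazon result shows that the P450, reductase and oxygen supply work. It could also owe a great deal to easy entry. Bentazon is a small weak acid with a fairly lipophilic neutral form, so it can cross from acidic medium and accumulate as the anion in the cytosol. Nicosulfuron is also a weak acid, but at 410 g/mol, with a sulfonylurea bridge and an amide, it is very polar even when uncharged. Its passive entry could be orders of magnitude slower, and yeast efflux pumps could then keep the internal concentration very low. Its activity in plants says little about entry into yeast. Nothing supplied rules this out, and with half the product lost in purification, my margin is only about tenfold.

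Could anything else empty the supernatant? Nicosulfuron inhibits acetolactate synthase, but an already induced culture needs little further growth, so I doubt that matters. Acidified medium can hydrolyse the bridge, which would trim the yield, though probably not erase it within a day. Light is a minor concern, and the bottles cover it. Access to the enzyme is the one factor that could readily consume the whole margin, and better shaking will not help it.

Do not book a slot for this batch. I expect only trace product, probably below the 5 µg needed, because nicosulfuron risks barely reaching the enzyme inside intact yeast. I am only moderately confident, since this rests on its chemistry rather than measured uptake, but the calculated 100 µg is too poorly supported to spend a prepaid slot on.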